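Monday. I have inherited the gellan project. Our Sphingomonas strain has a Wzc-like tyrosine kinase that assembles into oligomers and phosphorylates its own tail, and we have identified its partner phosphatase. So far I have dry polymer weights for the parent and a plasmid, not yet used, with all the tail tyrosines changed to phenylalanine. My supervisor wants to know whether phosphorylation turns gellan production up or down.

What would that plasmid actually tell me? Phenylalanine lacks the hydroxyl that accepts phosphate, but the same hydroxyl may anchor an unphosphorylated tail to the next subunit. Phosphorylation would break that contact too. My supposedly unphosphorylated mutant could act phosphorylated, and I would report the direction backward.

So I need strains with intact tails. I will align the kinase, find its Walker A lysine and change it to alanine, keeping the protein because export may need it. I will also delete the phosphatase, then combine both mutations. The double should match the dead kinase if the phosphatase works by undoing this kinase's activity.

I will weigh gellan against the parent, since colonies can hide gains. More from the dead kinase and less from the deletion means inhibition, and the reverse means stimulation. If both drop, I must consider cycling, protein loss and poor nucleotide binding.

I also need kinase and phosphotyrosine blots, comparing the double with the deletion to confirm inactivation. Other kinase targets remain possible. The plasmid can wait, and it counts as an unphosphorylated mimic only if it matches the dead kinase.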